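Chromatography of bacterial culture fluid is used to identify the precursor of a brown pigment. For pyomelanin, that precursor peaks at the first tint and nearly disappears during darkening, probably through oxidation and polymerisation. A brown culture can thus point to the wrong pathway. Plentiful product is no guarantee that its intermediate remains.

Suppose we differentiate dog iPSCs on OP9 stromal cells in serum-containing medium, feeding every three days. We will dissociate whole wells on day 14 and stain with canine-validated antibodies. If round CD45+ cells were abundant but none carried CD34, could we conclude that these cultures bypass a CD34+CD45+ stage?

The parts correspond as follows.

- Pigment matches the accumulating round cells.
- Precursor matches the double-positive progenitors.
- The brown sample matches day 14.

The stage might already have passed, so the result would establish only its absence that day. Claiming a bypass risks the same pathway error, though the chemistry does not carry over.

In attached dog embryoid body cultures, apparently primitive CD34+CD45+ cells arise around days 6–7, as haematopoietic cytokines are first added, and can vanish by day 9 while floating cells increase. The cause is unknown. There, harvest around day 7 and bracket daily. Stromal co-culture may run differently, so map it afresh: stain floating and adherent fractions daily from about day 4 to day 14, and harvest at any double-positive peak, watching especially when round cells first appear.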